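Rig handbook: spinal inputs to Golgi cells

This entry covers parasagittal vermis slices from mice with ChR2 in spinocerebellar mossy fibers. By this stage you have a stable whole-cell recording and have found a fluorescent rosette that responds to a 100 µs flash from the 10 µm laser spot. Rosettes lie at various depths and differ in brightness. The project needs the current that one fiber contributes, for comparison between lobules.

1. Run an energy ladder on every rosette, beginning below threshold, with 80–100 trials per rung. Sensitivity can differ about twentyfold, so settings do not transfer.
2. Graph failures, success amplitude, latency and jitter separately, searching 10 ms or more after each flash. Shorter windows miss late events.
3. **Take amplitudes only from the plateau.** Use the lowest rung where success amplitude and failures have settled, with latency near 1–2 ms and jitter near 0.1–0.2 ms. Some failures may persist. This step matters most, because stopping at 50% failures can leave miniature-sized successes below half the true strength.
4. Go no brighter, because extra light widens the activated area. A second rise beyond the plateau suggests another fiber.
5. Walk the spot away in 2 µm steps at working energy. Losing the response within about 10 µm is your evidence of isolation.
6. Finish with TTX, which should abolish responses. This shows sodium channel dependence but cannot prove normal release.
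7. Compare threshold and plateau amplitudes with miniature and electrically evoked currents. Not every lab finds the threshold shortfall, so verify it on this rig.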